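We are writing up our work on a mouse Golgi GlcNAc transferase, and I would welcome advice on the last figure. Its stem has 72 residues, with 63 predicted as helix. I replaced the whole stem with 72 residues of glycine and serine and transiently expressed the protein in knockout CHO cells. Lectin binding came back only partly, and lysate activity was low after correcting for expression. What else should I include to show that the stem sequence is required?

Hold that claim until you have tried a linker about half as long. Your replacement has roughly twice the stem's maximum reach, since extended chain covers 3.5 Å per residue and helix only 1.5 Å. Excess length alone could explain the defect.

Add linkers of 6 and 36 residues to your existing one. The 36 comes from (1.5 × 63 ÷ 3.5) + 9 and is my leading candidate, though no optimum is established.

Repeat both assays on all three beside wild type, including cleavage products with an intact catalytic domain in your expression correction. Stain for Golgi and endoplasmic reticulum markers to see whether weak variants are being retained.

Then write the figure around the best variant. If it equals wild type, report that the sequence is dispensable for activity when overexpressed. If all remain weak, explore lengths close to the best and add single-helix deletions and a soluble stemless control. Either way, run a cycloheximide chase and a two-tag co-immunoprecipitation, because the stem could still matter for lifetime or assembly.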